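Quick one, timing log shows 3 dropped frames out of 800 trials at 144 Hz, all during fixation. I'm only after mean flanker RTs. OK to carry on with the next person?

Yes, carry on. A dropped frame at 144 Hz adds about 7 ms, so three fixation periods ran very slightly long. Your RTs are measured from the onset of the flanker display, which was drawn normally, so the means are unaffected. Keep all three trials and leave the setup as it is.

Glance at the log after each session as you have been doing. It would only be worth investigating if:

- Drops start landing at stimulus onset, particularly in one condition more than another.
- The count climbs to more than a percent or so of trials.

If that ever happens, close background programs and load the stimuli before the trial begins. For the write-up, it's enough to say that frames were dropped on about 0.4% of this participant's trials, all during fixation.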